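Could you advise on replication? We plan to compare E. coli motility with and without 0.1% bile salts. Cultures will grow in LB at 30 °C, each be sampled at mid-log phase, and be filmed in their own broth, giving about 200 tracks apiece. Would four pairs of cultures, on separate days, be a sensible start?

Unequal growth stage is the usual worry, but sampling each culture at mid-log deals with it. Replication would be wasted, though, if the treatment changed the material through which movement is read, since every repeat would share the bias. Swim plates carry that risk: even 0.1% bile salts can soften 0.3% agar, probably widening halos regardless of motility. That requires a gel, and your cells are in liquid.

You therefore needn't wash out the bile, as one would for bile-free plates, at the risk of the response fading. Go ahead with four pairs. Calculate mean speed and motile fraction for each culture, and report the paired differences with confidence intervals, counting cultures as your replicates.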